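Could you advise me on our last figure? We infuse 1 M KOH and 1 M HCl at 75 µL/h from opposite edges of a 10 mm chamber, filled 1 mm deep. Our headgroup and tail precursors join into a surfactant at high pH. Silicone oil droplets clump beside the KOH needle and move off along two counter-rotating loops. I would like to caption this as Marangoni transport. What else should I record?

Hold that caption for now. Molar feeds can produce those loops at your depth without any surfactant, possibly through buoyancy, so the direction proves little.

Record one run without the headgroup and another without the tail, keeping both feeds, their rates and the depth unchanged. Water feeds cannot substitute, since they remove density contrast and chemistry together. In each video, measure loop speed and clumping separately. If both omissions preserve the loops but abolish clumps, write that the feeds drive circulation and the surfactant causes clustering. Report any slowing as a possible surfactant contribution.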